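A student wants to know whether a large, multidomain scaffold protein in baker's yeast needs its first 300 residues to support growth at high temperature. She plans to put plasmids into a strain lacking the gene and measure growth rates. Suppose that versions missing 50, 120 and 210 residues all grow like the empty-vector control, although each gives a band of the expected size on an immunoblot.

**1. The usual reading is that three failures make the region essential. What is wrong with it?**

Each cut creates a new protein, and nested cuts can share one defect. In a large viral protein in cultured cells, a longer deletion can retain partial function where shorter ones have none. The cause is unknown, and in yeast this is only a risk to check.

**2. What should she do next?**

She should delete all 300 residues and assay two independent clones beside wild type, empty vector and an inactive shorter truncation, with an immunoblot. She should express growth above the empty-vector level as a percentage of the wild-type gain. If the protein is absent, she should move the boundary. If it is present but inactive, she should try another endpoint and a folding or partner-binding test.

**3. What may she conclude?**

Reproducible growth above the control makes the region dispensable in this assay, at the stated percentage. An accumulating, apparently folded remainder that fails both endpoints supports a requirement. Without that construct, she should leave the question open.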